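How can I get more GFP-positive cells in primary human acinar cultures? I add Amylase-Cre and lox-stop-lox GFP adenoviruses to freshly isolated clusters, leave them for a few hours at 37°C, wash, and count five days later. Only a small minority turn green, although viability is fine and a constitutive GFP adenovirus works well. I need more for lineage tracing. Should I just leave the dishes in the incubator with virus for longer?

Your Cre is driven by the amylase promoter, which human acinar cells rapidly switch off at 37°C. Extra incubator time therefore delivers vector to cells that are ever less able to make Cre. Extend the exposure in the refrigerator, where they stay differentiated and adenovirus still transduces them. Use each virus at an MOI of 100, serum-free, at 4°C for a full night, as a short chill may do worse than your current protocol. Then wash, restore serum and allow five days at 37°C. This isn't widely validated, so run a warm overnight sample from that donor alongside.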